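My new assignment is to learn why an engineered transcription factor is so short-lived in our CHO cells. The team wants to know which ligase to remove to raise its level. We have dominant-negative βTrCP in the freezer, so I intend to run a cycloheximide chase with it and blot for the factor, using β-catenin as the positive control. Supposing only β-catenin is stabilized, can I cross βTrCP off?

That blot would leave βTrCP in the running. In Vpu assays, the same construct can rescue the control and fail on a target that really needs the ligase, perhaps by disturbing the readout in other ways. Whether my hamster cells would behave likewise is something I need to test, and I should not expect extra plasmid to answer it.

So the chase needs a set of dishes given 1 μM MLN4924 for 24 hours, and another given dominant-negative Cullin1 at 100 ng per 35 mm dish. I will match them with solvent and empty vector and follow β-catenin throughout. If both stabilize β-catenin alone, I can look beyond SCF ligases first.

Stabilization of our factor by either one calls for a βTrCP1/βTrCP2 double knockout, with all alleles sequenced. Each paralog then goes back on its own, since they might not contribute equally. I would assign the ligase if rapid turnover largely stops and then resumes on add-back.

I will tell the team to hold off choosing a gene until the expanded chase is done.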